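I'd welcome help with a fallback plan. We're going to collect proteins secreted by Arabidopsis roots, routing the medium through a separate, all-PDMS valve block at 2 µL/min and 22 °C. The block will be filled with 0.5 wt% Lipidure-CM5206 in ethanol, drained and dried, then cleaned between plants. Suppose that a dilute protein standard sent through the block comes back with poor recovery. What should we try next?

Before adding more coats, consider how the first is attached. You'd be spreading a polymer over an elastomer in a liquid that the elastomer barely absorbs. With no way into the surface, the polymer probably forms an insecure deposit, and piling on more needn't help.

In your block, that could leave PDMS exposed to the sample. Scarce root proteins would be underrepresented, and you might abandon a useful blocker as ineffective. Plant proteins need their own test, but with albumin, walls treated with this MPC polymer in ethanol can adsorb much as untreated walls do.

So keep the polymer at 0.5 wt% and change the solvent to one volume of ethanol plus nine of chloroform. This probably swells PDMS enough to trap the chains, and the blocking outlasts several rounds of ethanol washing and heat sterilisation.

Use a fully bonded spare block, a fume hood, and glass and PTFE fittings. Start with brief contact, since thin valve membranes may distort or delaminate. Dry until dimensions and mass settle, check that the valves still seal, and rinse with buffer. Then repeat your standard at the same concentration, alongside an ethanol-coated block, to see whether recovery improves.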